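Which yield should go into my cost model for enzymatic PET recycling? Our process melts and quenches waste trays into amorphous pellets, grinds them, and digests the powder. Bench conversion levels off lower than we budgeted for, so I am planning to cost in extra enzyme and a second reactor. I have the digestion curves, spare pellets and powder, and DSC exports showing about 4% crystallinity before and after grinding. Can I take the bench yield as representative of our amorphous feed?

Most people would see the matching crystallinities and enter the bench yield directly. That could have you buying a reactor to compensate for a warm grinder. Noncrystalline PET includes a mobile amorphous fraction (MAF) that digests readily and a rigid one (RAF) that resists. Grinding can move material from the first to the second at constant crystallinity, so settle that before costing anything.

1. Dry pellets and powder at room temperature. Also prepare a powder from pellets frozen in liquid nitrogen and kept cold while grinding.

2. Calibrate the DSC for heat capacity and run 5–10 mg of each in triplicate, from 0 to 300 °C at 10 °C/min. Analyze the first heating, which retains the processing history.

3. Measure the glass transition's step height. This is the deciding measurement, because only MAF produces it. Extrapolate both baselines to the midpoint and divide their separation in W/g by 0.167 K/s to get ΔCp. Exclude relaxation and cold-crystallization peaks, or use the reversing signal of a modulated run if you cannot.

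4. Compute crystallinity from the melting and cold-crystallization enthalpies as Xc = (ΔHm − |ΔHcc|)/(140 J/g). Then MAF = ΔCp/(0.405 J/(g·K)) and RAF = 1 − Xc − MAF.

5. Require all three to match the pellets. Begin with three percentage points for Xc and five for the others. These are unvalidated allowances, so adjust them to your scatter. Being off by just 0.02 J/(g·K) changes MAF by five points.

6. Digest cooled and uncooled powders from the same sieve cut, and see whether product release follows MAF. Evidence for the size of the penalty is limited, particle size also matters, and DSC can miss purely superficial damage.

If your original powder fails, model the measured yield of a passing powder along with its cooling cost. Do not enter MAF itself as the maximum yield, because conversion can exceed it.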